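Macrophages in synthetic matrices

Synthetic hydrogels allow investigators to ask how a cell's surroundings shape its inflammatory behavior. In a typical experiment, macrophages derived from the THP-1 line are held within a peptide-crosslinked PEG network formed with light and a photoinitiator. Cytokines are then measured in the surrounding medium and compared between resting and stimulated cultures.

Whether a polymerization is cytocompatible depends on the state of the cell. Differentiating on plastic first promises a uniform starting population, yet the resulting macrophages can fare badly in a reaction that spares monocytes. Free radicals are suspected. The default is therefore to embed suspension monocytes and then supply 200 nM PMA for 72 hours, washing it out before stimulation. Findings vary among laboratories, and the outcome is not established for primary cells or stiffer gels. Test your own system with a week of viability imaging and staining for CD11b and CD68.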